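A box of moist spent grain, stocked with fly larvae, can become hot to the touch within days. Another feed in the same room warms later, and by harvest their temperatures nearly agree. Anyone checking only then might credit every difference in growth to nutrition. Things that change on separate timetables can reach the same place with very different histories.

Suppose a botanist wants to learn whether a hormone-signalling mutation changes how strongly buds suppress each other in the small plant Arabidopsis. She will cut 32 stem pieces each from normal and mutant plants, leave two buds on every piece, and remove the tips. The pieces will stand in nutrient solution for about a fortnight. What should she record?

Her two buds, like the two feeds, need not keep the same timetable, and their lengths may converge as the temperatures do. In some genetic backgrounds, one branch races ahead and then stops, for reasons nobody knows, whereupon its suppressed neighbour catches up. The customary score, the longer branch's share of total length, could slide from above 0.9 to nearly 0.5. At the finish, a fierce contest would look like none at all.

Two healthy branches are evidence of weak competition only if they grew at the same time. She should measure each bud daily and, for every stem, plot upper against lower length, connecting the days. Joint growth traces a diagonal, dominance follows an axis, and catch-up makes a sharp elbow. She should compare how often each shape occurs in normal and mutant plants before interpreting their final scores.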